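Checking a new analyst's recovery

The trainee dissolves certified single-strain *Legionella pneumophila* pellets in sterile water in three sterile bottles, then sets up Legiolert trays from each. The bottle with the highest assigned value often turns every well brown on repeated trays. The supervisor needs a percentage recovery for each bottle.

Plumbing samples need their positive wells confirmed because other bacteria living at an outlet can mimic the signal. These bottles contain only the reference strain, so read them as usual.

1. Count large and small positives and look up the most probable number, since the growth is already identified.
2. Repeat saturated samples at a greater dilution under BSL-2 containment, because full trays give only a minimum.
3. Correct for dilution, divide by the assigned concentration, and multiply by 100 to obtain recovery.
4. Autoclave the trays, as no further identification is needed.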